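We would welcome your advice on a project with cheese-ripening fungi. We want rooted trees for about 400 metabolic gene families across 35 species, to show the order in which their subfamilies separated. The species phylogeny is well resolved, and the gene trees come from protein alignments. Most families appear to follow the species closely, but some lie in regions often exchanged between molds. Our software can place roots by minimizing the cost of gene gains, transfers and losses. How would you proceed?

Use loss/duplication/transfer costs of 1/2/5 for the families with few events, and root the frequently exchanged ones by minimal ancestor deviation (MAD). The evidence for this comes from simulated prokaryotic families, with the near-tip problem described below also seen in real bacteria. Applying it to fungi is an extension, so include the comparison in step 4.

1. Give the reconciliation program your rooted species tree and the unrooted gene trees, and have it search all root positions. Enter 1 for loss, 2 for duplication and 5 for transfer. In those simulations, the default transfer cost of 3 gives less accurate roots.

2. Resist lowering the cost for the exchanged regions. Expensive transfer improves simulated roots even when transfer is very common. It does not rescue heavily transferred families, however, whose reconciliation roots still drift toward the tips. Such a root would make a minor offshoot look like the first subfamily to separate.

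3. Run MAD on the same gene trees with their branch lengths intact. It evaluates possible roots and returns the one that departs least from a molecular clock. Its accuracy falls as lineages become less clocklike.

4. Select families found across most of your species. Identify a trusted, reasonably balanced deepest split among the fungi, one that transfers rarely cross, and tally how often each method recovers it. Near-tip reconciliation roots in families where MAD recovers the split suggest that your fungi share the bacterial problem.

5. Assign the final roots. Because your trees are estimated from sequences, moderate transfer is enough to favor MAD. Some poorly supported branches in an otherwise quiet family are not enough, since tuned reconciliation keeps its lead under tree error when simulated events are few.

Build the subfamily figures from MAD roots for the exchanged genes and from 1/2/5 roots for those that track the species.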